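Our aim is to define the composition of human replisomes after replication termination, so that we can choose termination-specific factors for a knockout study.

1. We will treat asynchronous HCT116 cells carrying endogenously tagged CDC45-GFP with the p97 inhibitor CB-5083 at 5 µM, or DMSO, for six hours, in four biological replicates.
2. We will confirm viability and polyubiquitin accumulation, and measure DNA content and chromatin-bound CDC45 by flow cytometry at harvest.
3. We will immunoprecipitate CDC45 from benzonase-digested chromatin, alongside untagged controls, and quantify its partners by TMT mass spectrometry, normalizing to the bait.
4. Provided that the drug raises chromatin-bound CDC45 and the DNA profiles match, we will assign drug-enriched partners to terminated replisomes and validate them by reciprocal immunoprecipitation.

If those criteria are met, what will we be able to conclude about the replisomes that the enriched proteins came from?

Blocking p97 should trap terminated helicases on chromatin, because p97 normally extracts them once MCM7 is ubiquitylated. I would therefore expect CDC45 to rise, with terminated complexes contributing. But the pulldown also collects CDC45 from working and stalled forks, so I need to ask what the drug does to those.

The six hours are what trouble me. Forks terminate continually in an asynchronous culture, so trapped complexes should appear well within an hour. Longer treatment may add more, but it also allows proteotoxic stress to build, free ubiquitin to fall and replication factors to become tied up in old complexes. Meanwhile, other p97 substrates can accumulate at forks that have never terminated. The extra hours could therefore increase the yield while making it less representative of termination. Even truly terminated helicases might collect partners during hours of retention that they would never meet in their normal brief lifetime.

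I do not think the checks exclude this. Matching DNA profiles argue against a large cell cycle shift, but cells with slowed forks can keep much the same distribution of DNA content. Viability rules out widespread death, and polyubiquitin shows that the drug worked. Untagged controls remove background binders, while bait normalization corrects for recovering more CDC45. None of these identifies which CDC45 complexes carry a partner, and reciprocal immunoprecipitation would confirm a stalled fork protein just as convincingly.

I am therefore fairly sure that the supportable conclusion is only that these proteins associate more with chromatin-bound CDC45 after prolonged p97 inhibition. Their replisomes could be terminated, stalled or still active.

Before choosing knockouts, I would move the proteomics to the shortest exposure that raises chromatin-bound CDC45 while leaving EdU incorporation intact, testing from about 30 minutes to two hours. I would also include an arm given aphidicolin just before the inhibitor, so that forks remain but rarely converge. Partners enriched early and lost when convergence is prevented would be reasonable termination candidates.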